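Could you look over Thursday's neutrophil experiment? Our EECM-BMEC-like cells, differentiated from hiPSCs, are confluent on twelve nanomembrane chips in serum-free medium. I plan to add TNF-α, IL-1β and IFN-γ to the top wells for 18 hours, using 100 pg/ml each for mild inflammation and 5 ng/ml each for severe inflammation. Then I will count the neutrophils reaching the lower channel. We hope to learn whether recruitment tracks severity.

Your mild dose is already enough to strip cells from these serum-free monolayers, so both groups may measure passage through holes. Expect activation around 10 pg/ml each, mostly disrupted barriers around 25, and cell loss from 50. Spend Thursday's chips on 0, 1, 10, 25, 50 and 100 pg/ml instead, because those boundaries come from a single line. Examine each entire membrane alive by phase contrast before adding neutrophils. Compare recruitment only among doses that preserve coverage, probably 1 and 10 pg/ml, and report the damaged chips as injury.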